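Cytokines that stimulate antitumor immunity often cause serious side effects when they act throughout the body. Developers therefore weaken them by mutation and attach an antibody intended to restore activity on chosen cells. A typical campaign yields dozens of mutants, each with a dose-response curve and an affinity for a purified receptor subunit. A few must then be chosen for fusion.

The customary choice is a mutant with low potency and low subunit affinity, but such a protein may still bind cells through another subunit. Being tethered already, it gains little from an antibody. Instead, compare unfused mutants with wild type by flow cytometric titration on cells displaying the complete receptor. Prefer those that bind very poorly yet signal at high concentrations, since the antibody can replace their lost attachment. This principle has limited support, drawn from IL-12, and should be checked by comparing the EC50 values of targeted and untargeted fusions.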